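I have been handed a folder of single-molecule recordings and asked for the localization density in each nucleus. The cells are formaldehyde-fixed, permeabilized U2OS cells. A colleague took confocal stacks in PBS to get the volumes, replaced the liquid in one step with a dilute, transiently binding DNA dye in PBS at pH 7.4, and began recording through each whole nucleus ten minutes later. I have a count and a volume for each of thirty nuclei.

Can I trust volumes measured before the exchange? I would worry if these nuclei had been plunged into acid near pH 3.6, since that can cost fixed nuclei roughly 40% of their volume in minutes, and is the reason to let glucose oxidase lower the pH over hours. But this imaging solution was PBS at pH 7.4. The nuclei were never acidified, so the quick exchange gives me nothing to correct. I will divide each count N by its measured volume V and report N/V in localizations per cubic micrometer.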